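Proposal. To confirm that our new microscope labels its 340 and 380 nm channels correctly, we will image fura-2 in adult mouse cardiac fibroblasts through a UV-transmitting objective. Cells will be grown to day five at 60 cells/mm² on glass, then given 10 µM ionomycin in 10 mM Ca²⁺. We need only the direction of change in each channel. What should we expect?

Review. Poor transmission at 340 nm would be most people's objection, but your objective covers that.

I did pause over the growth period, since cells bring their upbringing to an assay. Wheat leaves, for instance, report hardiness better after weeks of frost, possibly because their membranes change. Your sparse fibroblasts will probably be myofibroblast-like, with weak angiotensin II-evoked release and no measurable entry. Studying those responses would call for drop seeding above about 300 cells/mm².

For that history to change your answer, though, the signal would have to depend on the cells' own pathways. Ionomycin carries Ca²⁺ across membranes itself, and the spectral shift belongs to the dye. Expect fluorescence excited at 340 nm to rise and that at 380 nm to fall, with the reverse indicating swapped labels. Plate the cells as proposed.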